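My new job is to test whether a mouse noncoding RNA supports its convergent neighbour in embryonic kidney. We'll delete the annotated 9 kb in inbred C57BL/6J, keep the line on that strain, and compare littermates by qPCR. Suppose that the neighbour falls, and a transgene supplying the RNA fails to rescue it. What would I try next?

Flanking variants from another strain are the usual worry, but we have only one strain. What bothers me is treating a drastic intervention as one clean subtraction. Anything else it disables gets charged to the target. Similarly, irradiation meant just to swap marrow can leave mice lacking the enzyme iNOS unable to trap lymphocytes in nodes, mimicking poor proliferation.

Here the extra casualties could be termination signals on either strand. An unannotated upstream promoter might survive and transcribe backwards through the neighbour, possibly lowering it. No transgene would fix that, and I'd wrongly infer a local activating element.

Before hunting enhancers, then, I'll plot strand-specific kidney RNA-seq across the whole interval in both genotypes, including the other flanking gene even if it's divergent. Any mutant-only extension gets confirmed by strand-specific RT-PCR. If it's real, normal function stays undecided, and I'll restore a terminator to test whether the neighbour recovers.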